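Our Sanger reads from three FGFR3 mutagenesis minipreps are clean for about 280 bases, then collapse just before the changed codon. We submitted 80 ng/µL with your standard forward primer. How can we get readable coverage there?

My best bet is GC-rich secondary structure, which is common in FGFR3 and fits three clones failing at the same place. Resubmit with the difficult-template protocol, usually involving 5% DMSO or 1 M betaine, extra denaturation and sometimes dGTP chemistry. At the same time, request a reverse read from a primer 100 to 200 bases beyond the codon, since the opposite strand often reads better. Aim for 18 to 22 bases with a melting temperature near 60°C. Your 80 ng/µL is reasonable for most plasmids.

The chromatograms should distinguish the likely causes:

- An abrupt drop in signal suggests a hairpin. If the modified chemistry fails, try a forward primer 60 to 100 bases before the codon.
- Strong but overlapping peaks suggest mixed plasmids, one carrying an insertion or deletion from the mutagenesis. Retransform and pick well-separated colonies. If the overlap follows a long run of one base, it is probably slippage, and the reverse read should cover your codon.
- A stop within the mutagenic primer site could also mean that extra primer copies were inserted and formed a hairpin. Amplify about 200 bases across the site and compare with the parent on a 2 to 3% gel. A larger band means you need to screen more colonies or repeat with non-overlapping primers.

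Include the parental plasmid in the submission, using the original primer and standard chemistry. If it collapses at the same point, the native sequence is responsible and your clones may be fine. If it reads through, suspect the clones.

Should both directions still fail, amplify 400 to 500 bases around the codon with a polymerase suited to GC-rich templates and sequence the cleaned product, or send the minipreps for whole-plasmid nanopore sequencing. The latter is worth doing on your chosen clone anyway, because it also checks for unwanted changes elsewhere.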